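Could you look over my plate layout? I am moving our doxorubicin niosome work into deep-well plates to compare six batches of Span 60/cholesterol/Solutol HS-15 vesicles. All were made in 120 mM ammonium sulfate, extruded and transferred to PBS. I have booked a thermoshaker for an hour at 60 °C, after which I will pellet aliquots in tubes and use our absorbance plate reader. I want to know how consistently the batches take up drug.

Cancel the thermoshaker and put the sealed plate in a dark cupboard. Doxorubicin crosses these membranes at room temperature, whereas the heat used for liposomes lowers loading, apparently by letting the gradient leak away. Agitation during incubation is unnecessary.

Your other major change is to move each batch into 0.1 M Tris, pH 9.0, shortly beforehand. Expect around twice the measured uptake you would get in PBS. A larger share of uncharged, permeable drug is the likely cause, although the effects of pH and Tris itself have not been separated.

1. Mix 900 µL of vesicles with 100 µL of 1 mg/mL doxorubicin in saline per well.
2. Assign replicate wells to 15, 30 and 60 minutes, because uptake can peak and decline.
3. Include vesicles with Tris inside and outside, which can take up substantial drug without a gradient. Add drug-only wells to detect precipitation.
4. At each time, retain an unspun aliquot and pellet the rest at 4 °C.
5. Dilute the aliquot and supernatant identically in 1:1 isopropanol and Tris, and read at 482 nm beside matching standards.

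Compare batches at the same time point using percent entrapment, 100 × (1 − supernatant concentration/total concentration).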